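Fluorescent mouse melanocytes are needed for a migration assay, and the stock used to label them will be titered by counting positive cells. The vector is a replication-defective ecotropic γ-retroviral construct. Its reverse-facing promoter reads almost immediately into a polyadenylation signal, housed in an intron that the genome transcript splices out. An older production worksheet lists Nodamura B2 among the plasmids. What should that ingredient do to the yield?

Write titer with B2 as T × R × C, where T is titer without it, R is the fold rescue from double-stranded RNA, and C is the fraction remaining after B2's side effects. Early antisense termination prevents duplex formation, making R about one. Any cost then pulls titer below T, so omit B2 despite the worksheet.

Because C is poorly characterized, estimate it from at least three DNA-balanced pairs of preparations. If T itself is low, investigate competing splice sites or, under VSV-G pseudotyping, spliced progeny transducing the producers.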